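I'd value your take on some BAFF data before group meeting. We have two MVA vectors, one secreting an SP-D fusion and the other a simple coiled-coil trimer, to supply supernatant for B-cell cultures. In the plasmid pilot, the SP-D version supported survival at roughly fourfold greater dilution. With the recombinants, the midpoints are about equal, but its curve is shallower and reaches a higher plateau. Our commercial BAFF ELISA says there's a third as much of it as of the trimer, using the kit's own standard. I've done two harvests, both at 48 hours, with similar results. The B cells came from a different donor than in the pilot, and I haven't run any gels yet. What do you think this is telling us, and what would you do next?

My best guess is that the SP-D fusion is still the better agonist, but MVA is giving you less of it, or a more mixed set of oligomers. Collagen-containing SP-D fusions can express well from plasmid yet poorly from a vaccinia genome, and MVA may behave similarly. The higher plateau fits stronger receptor clustering, particularly of TACI, and a mixture could explain the shallow slope. Midpoints aren't a clean potency comparison when the plateaus differ.

I wouldn't claim threefold greater activity per nanogram yet, because the ELISA may under-read a large multimer against its own standard. The donor could also explain the shift, since TACI expression varies with the proportion of memory cells.

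First, blot both MVA supernatants and any remaining pilot material with anti-BAFF, reduced for amount and non-reduced for disulfide-linked assembly. Similar reduced signals from the two vectors would implicate the ELISA. Then titrate them all in threefold steps on the same two or three donors, ideally including the original. Include control MVA supernatant and a BAFF block such as TACI-Fc, since virus and cell debris can affect B-cell survival.

If assembly looks poor, add 50 µg/ml ascorbate during production and compare 24 and 48 hour harvests. If it remains unclear, assay gel filtration fractions.

If yield is limiting and your fusion contains collagen, build a collagen-free version, keeping SP-D's N-terminal peptide and coiled coil for oligomerisation, with a flexible linker before BAFF. Choose by activity per ml from matched MVA infections.

For group meeting, I'd say the fusion gives higher maximal survival across two harvests in one donor, with relative potency still unresolved.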